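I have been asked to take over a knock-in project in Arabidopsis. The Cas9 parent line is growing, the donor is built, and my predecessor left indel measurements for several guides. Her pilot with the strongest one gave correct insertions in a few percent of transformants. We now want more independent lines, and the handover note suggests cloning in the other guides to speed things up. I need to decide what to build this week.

I'll keep the single cassette. With targeting already this good, extra guides, identical or different, may cut no more and could lower precise yield severalfold. Junction PCR wouldn't warn me, because its positive rate can stay high throughout. I'll therefore count only correct full-length alleles amplified from outside both arms, and save extra cassettes for a locus that targets poorly. The evidence is slim and labs disagree, so if we do build the larger construct, I'll transform it beside the original and compare precise counts by Fisher's exact test.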